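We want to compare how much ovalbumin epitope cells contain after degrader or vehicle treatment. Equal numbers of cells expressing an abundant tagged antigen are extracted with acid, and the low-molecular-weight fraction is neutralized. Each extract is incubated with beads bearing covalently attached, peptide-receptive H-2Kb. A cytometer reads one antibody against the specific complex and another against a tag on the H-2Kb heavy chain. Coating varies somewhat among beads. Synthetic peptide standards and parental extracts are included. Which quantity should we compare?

Let N be the number of H-2Kb molecules on a particle and f the fraction holding the epitope. After background subtraction, the specific signal is S = aNf and the total signal is T = bN, where a and b are detection constants. It follows that S/T = (a/b)f.

On living cells, N can depend on peptide supply. Degrading an abundant protein with a strong epitope may let more class I reach the surface, and dividing by T then removes some of the real induction.

Here the molecules were attached to beads before meeting any extract. Peptide cannot recruit more, and the heavy-chain tag counts them whether occupied or empty. Differences in N are therefore coating differences, which the usual ratio correctly removes.

Subtract each channel's blank and calculate S/T per bead. Take the median, subtract the parental-extract value, and convert to peptide concentration using standards analysed in the same way. Dilute any extract that approaches saturation. Finally, divide the degrader concentration by the vehicle concentration. The total signal should agree between treatments and remains a valid technical control.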